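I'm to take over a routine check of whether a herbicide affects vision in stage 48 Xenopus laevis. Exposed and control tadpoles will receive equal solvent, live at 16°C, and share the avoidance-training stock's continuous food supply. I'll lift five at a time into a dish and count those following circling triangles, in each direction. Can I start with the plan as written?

Solvent effects would be most people's first thought, but the controls match. What catches my attention is that passing takes two things, detecting and doing, and I care about only one. Any test built like that loses positives at the other step. I remember that drugs can reduce Theileria parasites without slowing the blood cells they inhabit, perhaps because the survivors sustain growth, so a screen on host growth overlooks them.

For me, the other step is swimming. Well-fed tadpoles will probably often lie still, making sighted animals look blind. If controls sink towards the blind rate, I could even miss real damage from the herbicide.

The plan therefore needs a fast. I'll move both groups into food-free medium 24 hours ahead, keeping their exposures unchanged, and give nothing until scoring ends. Continuous food suits avoidance learning, but shouldn't be carried into this test. Since the interval rests only on experience, I'll first check that most animals in both groups swim and stay healthy after a day without food.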